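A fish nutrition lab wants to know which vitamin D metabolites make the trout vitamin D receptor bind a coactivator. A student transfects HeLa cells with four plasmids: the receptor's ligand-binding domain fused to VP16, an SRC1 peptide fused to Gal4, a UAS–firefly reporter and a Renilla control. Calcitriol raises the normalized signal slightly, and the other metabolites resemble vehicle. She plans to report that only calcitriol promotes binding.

**1. Why is her conclusion premature?**

This receptor partners with RXR, which she has not supplied. Gal4 handles DNA binding, but ligand binding, dimerization and coactivator binding are coupled. With FXR, another RXR partner, leaving RXR out can hide recruitment by weak agonists and sometimes by potent ones. Too little endogenous RXR is the plausible, unproven explanation.

**2. What should she do next?**

She should test vehicle, calcitriol and a weaker agonist with and without an RXRα plasmid carrying neither Gal4 nor VP16. She can titrate around 5 ng per well of a 96-well plate, equalizing DNA with empty vector. Ligands go on 24 hours after transfection, and she reads a day later. Each firefly/Renilla ratio is divided by the vehicle ratio for that mix, with baselines also inspected.

**3. How should the outcome guide her?**

If RXR uncovers responses, she should retest every metabolite at the lowest RXR dose that works reproducibly, confirming that empty VP16 plus RXR stays uninduced. The need may not extend to her trout receptor, so this pilot decides.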